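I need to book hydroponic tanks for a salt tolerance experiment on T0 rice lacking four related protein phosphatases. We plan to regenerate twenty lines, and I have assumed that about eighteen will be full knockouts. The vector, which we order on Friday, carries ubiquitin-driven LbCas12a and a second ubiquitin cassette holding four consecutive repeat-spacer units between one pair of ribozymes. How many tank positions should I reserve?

Change Friday's order before booking, because that vector may leave only a minority of lines fully biallelic. Cas12a's self-processing and a strong promoter do not guarantee saturation in rice. Order four tandem hammerhead-crRNA-HDV units, keeping their ubiquitin cassette separate from the nuclease. You need both features to make eighteen knockouts plausible. Experience differs between labs, so sequence all four loci in your regenerants and measure the fraction f biallelic throughout. Reserve 20 × f positions plus controls, and admit only confirmed plants, since surviving alleles could mask the salt phenotype.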